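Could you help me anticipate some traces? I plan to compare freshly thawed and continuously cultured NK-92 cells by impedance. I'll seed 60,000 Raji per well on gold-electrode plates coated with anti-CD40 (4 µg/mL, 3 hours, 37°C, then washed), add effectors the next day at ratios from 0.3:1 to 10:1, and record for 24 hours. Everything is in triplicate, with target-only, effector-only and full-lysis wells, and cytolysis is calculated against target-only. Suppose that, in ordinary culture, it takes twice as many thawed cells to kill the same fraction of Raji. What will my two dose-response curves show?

Your electrodes respond to intact cells held close to the gold. Anti-CD40 puts the Raji there, and their signal falls as they lose membrane integrity or detach. If there were no killing, the co-cultures would follow the target-only trace, plus whatever the effectors contribute.

That contribution could hide some killing, since 10:1 means 600,000 NK-92 cells settling in the well. However, the coating is not designed to capture them, and loosely settled cells or dead cells from the thaw impede current far less than tethered ones. Any offset should be modest and greatest at the top ratios. Match your effector-only wells to each preparation and dose and subtract them, using full lysis to check the floor.

Tethering could also change the targets, because CD40 engagement can alter adhesion molecules and survival signalling. To erase your difference, though, it would have to favour one effector preparation by about twofold. Both meet identically tethered Raji, so any change in susceptibility should move both curves together. NK-92 cells also lack CD16, so the antibody should not add antibody-dependent killing. Absolute potency may differ from that in suspension, but the comparison should hold.

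Expect two rising dose-response curves of similar shape, with the thawed curve shifted about twofold to the right, or 0.3 units on a log axis. If cultured cells give half-maximal cytolysis at 1:1, for example, thawed cells should need about 2:1. In the raw traces, the signal will fall faster as the ratio rises, and more slowly for thawed cells at a given ratio. The highest ratios may converge near complete killing by 24 hours, so estimate the shift from the middle of the curves, at a common time before they saturate.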